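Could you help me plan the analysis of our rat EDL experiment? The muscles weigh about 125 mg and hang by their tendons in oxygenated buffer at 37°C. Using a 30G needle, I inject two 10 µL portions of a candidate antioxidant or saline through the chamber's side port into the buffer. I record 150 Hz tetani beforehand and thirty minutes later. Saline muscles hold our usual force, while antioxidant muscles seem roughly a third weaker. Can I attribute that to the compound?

Yes, provided the difference holds up across animals. A loss of this size can come from delivery alone when a needle is run lengthwise through a small isolated muscle, and that situation calls for needle-only controls and a lower expected baseline. Your needle enters the buffer through a port. No fibers are punctured, so the standard vehicle comparison applies without any correction.

1. For each muscle, divide the thirty-minute tetanic force by its value before dosing.
2. Compare those ratios between antioxidant and saline, and give the difference with a confidence interval. Use a paired analysis if each rat supplied one muscle to each group.
3. Present specific force at both times, so readers can see that the groups began alike.
4. Make the routine checks that the solutions share the same solvent and that bath pH, temperature and oxygenation stayed matched.

Your saline group already accounts for elapsed time and added fluid. If the interval excludes zero, report that the antioxidant depresses tetanic force at this concentration. A dilution series and a washout would show whether the effect is dose dependent and reversible.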